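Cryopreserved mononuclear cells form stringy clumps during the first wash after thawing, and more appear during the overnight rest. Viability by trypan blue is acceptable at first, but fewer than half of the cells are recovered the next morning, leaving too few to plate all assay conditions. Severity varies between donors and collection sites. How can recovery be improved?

Stringy clumps are almost always DNA released by dying cells, which traps live ones, so the best fix is DNase during thawing. The variation between sites suggests granulocyte contamination from delayed processing, since granulocytes survive freezing poorly. Inconsistent freezing or warming in transit is the next possibility.

1. Thaw one or two vials at a time at 37°C until a sliver of ice remains.
2. Dilute gradually to 10 mL with warm RPMI containing 10% FBS and DNase I at 50 to 100 µg/mL. Benzonase at 25 to 50 U/mL also works. Avoid EDTA, since both need magnesium.
3. Spin at 300 g for 10 minutes at room temperature. Flick the pellet loose, add fresh nuclease medium, incubate for 10 to 15 minutes at 37°C, and wash.
4. Use a 70 µm strainer only after digestion, or you will discard the trapped cells.
5. Rest at about 2 million cells/mL in loosely capped, tilted polypropylene tubes, which limit monocyte adherence. Repeat the digestion in the morning if clumps return.

Count before and after resting, ideally with acridine orange and propidium iodide. Early viability is optimistic because apoptotic cells still exclude dye, and losing 20 to 30% overnight is common even with good samples.

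Try this on a spare vial from a poor site, splitting it between a two-hour and an overnight rest. If the short rest gives more cells with comparable assay responses, adopt it for all samples.

To trace the site effect, compare processing records and stain for CD15 or CD66b, preferably before freezing. High granulocyte counts call for separation within about eight hours of collection, or depletion before freezing. If clean preparations also recover badly, check for cooling at 1°C per minute, prompt transfer to liquid nitrogen, and shipping temperatures.

For samples that still fall short, pool vials from the same draw or drop conditions in a preset order, keeping the controls and primary comparison.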